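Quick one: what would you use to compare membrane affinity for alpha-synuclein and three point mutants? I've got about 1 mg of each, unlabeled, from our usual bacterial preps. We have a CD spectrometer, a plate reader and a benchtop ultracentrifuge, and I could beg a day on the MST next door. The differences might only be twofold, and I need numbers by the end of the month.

I'd use CD titrations with small vesicles. Synuclein goes from disordered to helical on binding, so you need no label, and careful titrations can resolve twofold differences.

1. Make one batch of sonicated vesicles, starting with 1:1 POPC:POPS, in 10 mM phosphate, 100 mM NaF, pH 7.4.
2. Spin the proteins at 100,000 g for 30 minutes to remove aggregates. Measure concentrations at 280 nm (5,960 per molar per cm, unless you've changed aromatics).
3. Titrate 5 µM protein in a 1 mm cell at 25 °C with about twelve lipid concentrations from 0 to 2 mM, extending if there's no plateau. Each run takes roughly 20 µg.
4. Read 222 nm, subtract vesicle blanks and correct for dilution.
5. Fit with a depletion (quadratic) model, letting each plateau float, since mutants can differ in bound helicity. Run triplicates, comparing all four proteins on each day.

Pilot with wild type first. If the curve rises linearly and breaks sharply, binding is too tight to reveal differences, so drop to 30% POPS.

All four should look disordered without vesicles. If one looks partly helical, it might be the mutation, or possibly carried-over E. coli lipid, which could skew its apparent affinity. In that case, check a chloroform and methanol extract of each prep by thin-layer chromatography.

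If a mutant's plateau differs, check the bound fraction by flotation in your ultracentrifuge, as small vesicles pellet poorly. I'd skip MST, which would need labeling because synuclein has no tryptophan.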